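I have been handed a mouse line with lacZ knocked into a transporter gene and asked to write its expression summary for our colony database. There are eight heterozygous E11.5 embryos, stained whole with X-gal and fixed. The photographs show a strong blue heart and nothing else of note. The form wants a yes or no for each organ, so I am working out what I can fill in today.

At E11.5 the blood-rich liver has its own colour and sits directly beneath the heart, which is probably why its staining can go unseen in intact embryos. Even these tidy photographs therefore cannot support a liver "no". I will cut sections through both organs from several embryos, including the clearest, and look for blue inside liver cells without counterstain, alongside a wild-type control. The embryos must go from ethanol into paraffin without xylene, which can dissolve the stain. Until then, my liver entry reads "not detected in whole mount".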